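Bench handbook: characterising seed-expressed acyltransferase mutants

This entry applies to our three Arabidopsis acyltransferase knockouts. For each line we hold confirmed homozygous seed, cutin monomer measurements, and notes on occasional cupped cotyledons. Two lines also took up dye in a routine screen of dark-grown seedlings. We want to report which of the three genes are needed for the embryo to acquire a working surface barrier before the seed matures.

Base the answer on stained embryos. A line can have permeable seedlings and normal embryos, perhaps because growth after germination overstretches a weak cuticle. Take most care over steps 2 and 3.

1. Mark newly opened flowers on mutants, wild type and, if available, a line with known embryonic leakage. This allows parallel harvests of equal age.
2. Stain wild-type embryos across several ages, and select one when they fill the seed, have not dried, and largely exclude dye. The cuticle looks complete by heart stage, but permeability only begins dropping around mid torpedo, so earlier harvests conceal differences.
3. Confirm that each mutant has reached the selected stage. A lagging embryo may stain simply because it is young.
4. Release embryos with fine forceps under a dissecting microscope. Discard wounded ones and load the rest into baskets, which prevent further handling damage.
5. Submerge for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20. Equal timing keeps genotypes comparable.
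6. Rinse five times in excess tap water to clear loose dye.
7. Photograph stained and undyed embryos of each genotype, so that natural colour is not scored. Record the proportion stained and the extent, listing malformed embryos separately. Examine many, because a true defect may show in only about half.
8. Inspect wild type before interpreting anything. If it is blue, revisit staging and dissection.
9. For supporting evidence, give stratified seeds six hours of light and four days of darkness. Flood the plates with the same stain for one minute and rinse gently. Leakage at both stages supports an embryonic defect, while leakage confined to seedlings suggests later failure.

Cutin measurements and electron microscopy cannot replace these steps, because both can look normal in leaky mutants. The readout is visual, concerns one hydrophilic dye, and has been tried on few genotypes. Validate any plate-reader version separately, and keep using seedlings for questions about the barrier after germination.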